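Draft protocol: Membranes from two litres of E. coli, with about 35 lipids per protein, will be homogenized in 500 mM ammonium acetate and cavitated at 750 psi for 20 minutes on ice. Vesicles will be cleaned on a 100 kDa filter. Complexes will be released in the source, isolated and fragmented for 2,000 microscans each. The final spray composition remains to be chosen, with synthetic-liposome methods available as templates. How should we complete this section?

Comments: Those templates describe a sample of quite different makeup. The strength of a releasing treatment reflects how much material it had to disperse, and a template makes no allowance for weaknesses that its original sample lacked.

In this case the templates deal with up to 1,000 lipids per protein. At 35, a much milder supercharger probably suffices, although that explanation is unproven. Your crowded vesicles are also liable to aggregate, so copying a glycerol-free recipe risks acquisitions that end before the fragments can identify anything.

Select the agent for your membrane's ratio. Plain glycerol, despite being routinely removed for native MS, provides both sufficient charging and a durable spray.

1. After filtration, bring the sample to 5% (v/v) glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. Omit the stronger agents.
2. Spray from uncoated 4–5 μm emitters at 1.2–1.5 kV, keeping their size and position consistent.
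3. Begin near −160 V desolvation and 300 °C, with about 5 V in the collision cell for surveys.
4. Run a glycerol-free aliquot identically. Keep 5% if it resolves more complexes and lasts the whole acquisition, and judge any other concentration by those two tests.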